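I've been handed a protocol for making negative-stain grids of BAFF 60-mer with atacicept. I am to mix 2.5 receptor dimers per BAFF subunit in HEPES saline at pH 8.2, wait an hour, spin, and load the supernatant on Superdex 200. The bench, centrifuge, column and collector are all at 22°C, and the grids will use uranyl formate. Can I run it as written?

I'll be throwing away a pellet unseen, and a discard like that can strip a sample of the very thing I'm after. It only does so, though, if the target goes into the rejected portion.

For this pair, that happens in the cold. On ice nearly all the complex precipitates, so the supernatant offers only free receptor, and one has to keep and warm the pellet to recover the coated particles.

But my mixture stays at 22°C, where the complex is soluble, so it will be in the liquid I load. I'll run the protocol unchanged: spin, inject the supernatant, collect the early peak, dilute to about 20 µg/ml and stain.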